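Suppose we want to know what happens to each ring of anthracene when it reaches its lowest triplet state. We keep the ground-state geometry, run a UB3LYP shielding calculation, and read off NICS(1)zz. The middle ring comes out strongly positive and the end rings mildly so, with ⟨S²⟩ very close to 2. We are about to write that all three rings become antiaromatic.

Hold off on those end rings. In small acene triplets, UB3LYP puts NICS(1)zz roughly 10–30 ppm above full π-space CASSCF, even when the spin is clean. That is enough to make a nonaromatic ring look antiaromatic. So run CASSCF-GIAO on the triplet, with all fourteen π electrons in fourteen orbitals. If you cannot, repeat the job with UHF, which usually errs the other way, keeping the geometry and basis. Trust the labels that agree. Where modest values straddle zero, quote both and say "probably nonaromatic". Only our middle ring keeps its antiaromatic label.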